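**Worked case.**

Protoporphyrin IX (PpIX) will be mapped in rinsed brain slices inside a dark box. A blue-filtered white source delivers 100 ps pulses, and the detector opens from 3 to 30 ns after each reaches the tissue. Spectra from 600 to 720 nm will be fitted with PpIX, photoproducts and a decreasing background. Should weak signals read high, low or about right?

Part of this model is stipulated, which distorts the fitted amounts whenever the stipulation is false. Thus fixed reference spectra undercount a flavin radical whose absorbance drops on binding a partner.

A filtered white source suggests such trouble. In surgical microscopes, leaked light reflects into the detector and can make the background rise, so the slope must be freed or weak PpIX will probably read low. Here, however, reflections arrive with the pulse and are gone before the detector opens. Beneath the porphyrin signal there remains only autofluorescence, which falls across this range.

The constraint is therefore appropriate, and weak signals should read about right, within their noise. Fit the decreasing background as planned, and report PpIX wherever a pixel's amplitude exceeds its confidence half-width.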